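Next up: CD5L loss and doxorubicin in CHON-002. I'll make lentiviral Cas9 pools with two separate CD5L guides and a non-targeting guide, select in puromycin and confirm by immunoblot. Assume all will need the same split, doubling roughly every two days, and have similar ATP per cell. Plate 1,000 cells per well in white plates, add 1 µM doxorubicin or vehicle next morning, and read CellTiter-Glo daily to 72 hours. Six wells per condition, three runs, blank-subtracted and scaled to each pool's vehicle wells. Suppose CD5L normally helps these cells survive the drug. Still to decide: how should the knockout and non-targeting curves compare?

Let's start with what we're plotting: ATP in drug wells divided by ATP in the same pool's vehicle wells on the same day. Could editing itself change growth and masquerade as drug sensitivity? Scaling removes differences in seeding and starting viability, so we would need a real difference in division rate. We're assuming matched doubling times and ATP per cell, and the vehicle wells will let us check growth, so that worry is small.

Could we run out of range? Our 1,000 cells become roughly 3,000 to 4,000 by the end, which is well short of confluence in a 96-well plate and easy to read. If 1 µM killed nearly everything, the curves would converge late, but daily readings should catch the gap before then.

So we expect both knockout curves to fall faster and sit below the non-targeting curve, probably close together at 24 hours and more clearly separated at 48 to 72 hours. The non-targeting curve should fall too, since complete arrest alone would leave it at roughly 70%, 50% and 35% of vehicle on successive days. A further drop with both guides is the pattern we predict if CD5L protects these cells.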